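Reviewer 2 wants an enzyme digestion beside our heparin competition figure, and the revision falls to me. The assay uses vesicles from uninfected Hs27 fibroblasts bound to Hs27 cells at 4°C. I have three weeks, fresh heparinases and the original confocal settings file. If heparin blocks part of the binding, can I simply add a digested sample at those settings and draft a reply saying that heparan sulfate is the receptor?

I shouldn't write that reply yet. For these vesicles and cells, the two tests disagree: heparin partly inhibits attachment, but taking heparan sulfate off either surface multiplies it by around 2 to 2.5. Not every lab sees the same thing, so the reviewer needs a direct check in our hands.

The settings file is my main worry. It only had to capture a decrease, and if controls sit near maximum, saturation will shrink any increase.

I'll run paired repeats of mock and digested cells, using heparinases I and III at 1.2 and 0.6 milliunits/mL, respectively, for an hour at 37°C, and document the loss by immunostaining. Once chilled, both sets get 5 × 10^10 labeled vesicles/mL for an hour at 4°C before washing and fixing. I'll image them all at one new gain, low enough for the brightest sample and able to register a several-fold rise or a drop.

The heparin panel stays as evidence of competition, and I'll word our statement about heparan sulfate to match the digestion.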